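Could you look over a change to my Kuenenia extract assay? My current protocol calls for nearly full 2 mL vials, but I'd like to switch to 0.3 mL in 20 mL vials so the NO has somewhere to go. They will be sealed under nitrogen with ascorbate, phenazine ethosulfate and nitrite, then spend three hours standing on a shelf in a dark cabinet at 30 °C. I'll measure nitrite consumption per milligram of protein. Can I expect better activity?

A higher ratio of gas to liquid does raise this extract's activity, quite possibly for the reason you have in mind, with less NO staying dissolved to inhibit the enzyme. The gas-transfer argument misleads people when they go on to shake the vials, which lowers activity. Yours will be standing on a shelf, so your plan is sound. Keep the reagent concentrations unchanged, use 20–40 µg of protein per mL, and include extract-free blanks in the new format. Go ahead with the 20 mL vials and the three-hour incubation.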